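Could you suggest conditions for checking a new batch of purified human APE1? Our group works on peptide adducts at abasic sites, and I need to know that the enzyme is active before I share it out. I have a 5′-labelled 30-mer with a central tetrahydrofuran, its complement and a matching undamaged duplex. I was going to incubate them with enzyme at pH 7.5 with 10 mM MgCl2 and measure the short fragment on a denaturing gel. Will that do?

Yes, go ahead with that buffer. It gives misleading negatives when the abasic site is modified, as in a peptide-thiazolidine, which needs about 0.1 mM MgCl2 at pH 6.8 and a 3′ label to confirm the product. Your test strand contains tetrahydrofuran, which APE1 cuts readily under standard conditions, so you need neither a second buffer nor a second label.

Anneal 60 fmol of labelled strand with 200 fmol of complement per 10 µl reaction. Use 20 mM HEPES-NaOH pH 7.5, 10 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Start with 0.1 nM APE1 at 30°C and take several samples over ten minutes, alongside a reaction without enzyme and one with the undamaged duplex.

Separate the samples by 20% urea-PAGE and divide the product signal by the total in each lane. An active batch should cut much of the substrate within minutes and leave the undamaged strand essentially intact. If cutting is too fast to follow, dilute the enzyme. If it is poor, check the annealing and dilutions, then suspect the batch.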